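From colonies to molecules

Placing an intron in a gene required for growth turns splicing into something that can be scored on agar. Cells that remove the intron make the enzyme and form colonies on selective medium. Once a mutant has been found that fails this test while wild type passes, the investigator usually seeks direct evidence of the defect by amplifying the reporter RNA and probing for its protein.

Reusing the most decisive plate construct is tempting, but the assays respond over different ranges. Growth changes near a low threshold of enzyme, whereas a visible band generally requires more. A construct that starves the mutant may therefore yield mostly unspliced RNA and almost no protein in either strain.

The solution is to titrate the reporter. Lengthen the gap between branchpoint and 3′ splice site in stages, taking care to create no closer acceptor. In fission yeast, roughly 12 to 30 nucleotides is a starting range, although each intron needs calibration. Examine each stage in both strains by every assay.

Assign to plates a weak construct on which only wild type grows. Assign to gels and blots an intermediate one whose product is plain in wild type and diminished in the mutant. Both strains will often grow with it. Include an efficient construct to verify detection, and display the stages side by side.

One construct suffices when it separates growth and also gives a clear wild-type band. Only measurement can establish that.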